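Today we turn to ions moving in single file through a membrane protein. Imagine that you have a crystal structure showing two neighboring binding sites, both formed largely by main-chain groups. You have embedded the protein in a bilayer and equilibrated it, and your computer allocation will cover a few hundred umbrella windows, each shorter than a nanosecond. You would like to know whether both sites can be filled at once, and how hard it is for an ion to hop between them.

Most of us would bias the ion positions, check the histogram overlap and run WHAM. But a coordinating backbone group can shift when its side chain rotates, even if that side chain faces away from the pore. When such flips are rare, each window holds an accidental mixture of rotamers, and a stable state can vanish from your map. Overlap cannot reveal this. Nor does the crystal structure protect you, because the preferred rotamer can change with occupancy.

So begin by plotting side-chain torsions, window by window, for all residues lining the sites, including those that offer only backbone. Look for rare flips or changes with occupancy. If everything flips many times per window, you need no restraints.

Now comes the essential move. Make a whole ion map for each rotamer, with the same dihedral restraint in every window, just stiff enough to stop flips. Bias each ion separately, using perhaps 0.5 Å spacing and 20 kcal/mol/Å², and run WHAM separately for each rotamer.

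Next, turn the question around. Keep the sites empty, singly filled or doubly filled, and compute the torsion's free-energy profile. Try windows every 10° at 20 kcal/mol/rad², stiffening them if barriers go unsampled. Start from each rotamer, and read disagreement as incomplete convergence.

Report each map as conditional on its rotamer, because the zeros are unrelated. For an equilibrium map, bias the torsion as a third coordinate, or use W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}. Here pₛ is rotamer s's population at reference ion positions z₀, and Wₛ is its map with the restraint's within-basin bias removed.

Finally, check that an occupancy stabilized by a rotamer also favors that rotamer. The evidence for this effect is narrow, resting mainly on simulations of F357 in CLC-ec1, so let your own trajectories identify the torsion.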